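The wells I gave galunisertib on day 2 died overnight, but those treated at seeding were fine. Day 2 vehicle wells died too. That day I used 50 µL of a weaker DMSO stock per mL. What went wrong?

The DMSO almost certainly killed them. Adding 50 µL per mL gives about 5% DMSO, enough to kill many cell types overnight, whereas the usual target is 0.1% or less. The dead vehicle wells point to the solvent, and the wells treated at seeding presumably received a much smaller volume of stronger stock.

Repeat with fresh cells and a stock at 1,000 times your final concentration. For example, for 10 µM galunisertib, add 1 µL of 10 mM stock per mL. Mix it into warm medium first so the cells never meet a drop of neat DMSO, and match the final DMSO across all doses and vehicle wells. If the volume is too small to pipette accurately, prepare a larger batch or make a fresh intermediate dilution in medium. Freezing single-use aliquots of the strong stock will help you keep this consistent.

If your weaker stock was already mostly medium, work out the actual DMSO percentage. Should it be below about 0.5%, suspect something else shared that day, such as wells drying during the change or a bad bottle of medium. An overnight comparison of medium alone, 0.1% DMSO and your day 2 vehicle on spare cells would separate these possibilities.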